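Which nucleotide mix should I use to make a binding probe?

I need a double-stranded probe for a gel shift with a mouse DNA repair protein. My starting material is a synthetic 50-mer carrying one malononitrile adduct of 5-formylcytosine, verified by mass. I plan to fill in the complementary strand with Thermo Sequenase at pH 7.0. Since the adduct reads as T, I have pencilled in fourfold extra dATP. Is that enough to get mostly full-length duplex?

Turn that ratio around. Under your conditions the enzyme can put either A or G opposite the adduct, and it pauses after putting in A. Extra dATP sends more strands into that pause.

Try 37.5 µM dATP, 150 µM dGTP and 75 µM each of the other two. Incubate 4 pmol template, 3 pmol primer and 2 U enzyme in 10 µL for two hours at 60 °C.

Borrowing KlenTaq's preference, the share receiving A is approximately 1.7[dATP]/(1.7[dATP] + [dGTP]). Your mix predicts around 85%, and this one around 30%. Those numbers describe insertion, so don't treat them as yields.

Experience is limited to a few short templates. Check stalled against full-length product on a denaturing gel, and lower the ratio further if needed, backing off if dATP shortage creates new stops. Purify the finished duplex.

Also, your product will tend to have G opposite the adduct, with some A. If the binding experiment requires one defined pair, anneal a synthetic complement instead.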